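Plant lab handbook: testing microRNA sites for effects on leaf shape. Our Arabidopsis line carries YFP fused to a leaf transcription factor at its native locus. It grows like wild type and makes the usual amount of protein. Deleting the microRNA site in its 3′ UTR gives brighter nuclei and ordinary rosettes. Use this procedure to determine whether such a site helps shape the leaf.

1. Make the identical deletion in untagged plants. Even in a healthy line, YFP might weaken the protein enough to conceal the effects of overproduction.
2. Grow both mutants beside both parents, so each has its own control.
3. Quantify fluorescence in the tagged pair, because it reports abundance. Check by RT-qPCR that mRNA shifts similarly in both pairs.
4. Grade leaves in all four lines, but draw conclusions from the untagged pair, whose protein is native. Milder defects in tagged plants suggest interference. How often this happens is unknown, so check each fusion.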